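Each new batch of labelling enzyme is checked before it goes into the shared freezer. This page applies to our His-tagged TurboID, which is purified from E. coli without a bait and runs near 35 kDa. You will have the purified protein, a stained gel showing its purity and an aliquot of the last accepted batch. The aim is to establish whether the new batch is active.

An enzyme-only blot misleads with unfused AirID, which shows no detectable self-labelling even when active. This stock is TurboID, which labels itself readily, so the usual check applies.

1. Incubate an aliquot with biotin and ATP for one hour, because labelling needs both.
2. Keep an untreated aliquot, because some labelling occurs during expression.
3. Treat the accepted batch identically to provide a positive control.
4. Blot equal amounts with anti-biotin, and accept the batch if its own band strengthens after incubation, since that increase shows activity.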